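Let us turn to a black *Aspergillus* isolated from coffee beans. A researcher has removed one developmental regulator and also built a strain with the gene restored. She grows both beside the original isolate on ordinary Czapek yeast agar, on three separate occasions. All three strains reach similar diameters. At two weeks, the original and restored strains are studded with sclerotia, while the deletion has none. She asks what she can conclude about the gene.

A hasty verdict would dismiss the mutant's zero because ordinary agar is supposedly unsuitable for scoring sclerotia. That would throw away a sound result.

Recall when the objection applies. The common laboratory strain of *Aspergillus niger* makes essentially no sclerotia on routine media, so a defective mutant and its parent look alike. There, you need separate, sparsely seeded plates of malt extract agar with 1% Triton X-100 to give the parent something to show.

Now look at her control. The original isolate is covered in sclerotia on the very medium where the deletion makes none. Her conditions already support the trait, and she has no need to induce it.

She should therefore proceed in the normal way, counting sclerotia per colony and comparing strains within each run. Similar diameters argue against a general growth problem, and recovery in the restored strain ties the defect to the deleted gene. She can report that this isolate requires the gene for sclerotium formation on Czapek yeast agar over the two weeks observed.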